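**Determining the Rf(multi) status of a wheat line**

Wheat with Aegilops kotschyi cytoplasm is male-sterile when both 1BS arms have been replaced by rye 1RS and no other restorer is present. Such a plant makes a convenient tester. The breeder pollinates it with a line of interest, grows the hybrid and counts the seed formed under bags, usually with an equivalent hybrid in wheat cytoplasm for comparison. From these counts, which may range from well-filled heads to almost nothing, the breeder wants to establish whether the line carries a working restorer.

One copy of the same 1BS arm can give almost no seed in an F1 and normal restoration in the first backcross (BC1). A nearly sterile F1 therefore does not establish that Rf(multi) is weak or missing. This remains true when the wheat-cytoplasm hybrid is fertile, because that comparison identifies the cytoplasm as a factor without identifying the nuclear genes involved. Judge the allele only after the following procedure.

1. Cross the sterile F1, as seed parent, to the 1RS.1BL maintainer. The progeny retain the kotschyi cytoplasm, and any intact 1BS must come from the line under test.
2. Pick out the 1B + 1RS.1BL plants with markers or chromosome banding. Transmission through the egg is normal, so sow about twice as many seeds as you need plants.
3. Grow them together with a known single-dose restorer, the sterile tester and wheat-cytoplasm controls.
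4. Bag heads before they flower. For each plant, divide the number of seeds by the number of spikelets.
5. Take the single-dose restorer as the standard. One copy usually gives about 2 seeds per spikelet, or two thirds of full set. Reaching that level is the most probable outcome and indicates a functional allele.
6. Where sterility remains, confirm it in further backcrosses and with a second tester before recording a nonrestorer. Lasting sterility is expected if the locus has been physically removed.
7. Test any intended hybrid combination itself, since an allele that works in one background may fail in a particular F1.

An F2 cannot replace the backcross. Pollen without the restorer competes poorly in this cytoplasm, so the expected quarter of sterile plants may all but vanish.

Genetic background may contribute to the F1 sterility, but the cause is unproven. The evidence is narrow and does not show that every wheat restores or that other cytoplasms act alike, which is why each doubtful line needs its own BC1.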